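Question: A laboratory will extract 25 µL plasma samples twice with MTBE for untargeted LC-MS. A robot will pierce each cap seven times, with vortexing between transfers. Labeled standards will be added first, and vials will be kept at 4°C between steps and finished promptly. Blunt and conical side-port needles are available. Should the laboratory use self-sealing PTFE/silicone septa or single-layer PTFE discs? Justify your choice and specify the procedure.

Model answer: Evaporation through a disc that cannot reseal is the natural concern, but the vials are cold, handled quickly and already contain standards. The more important feature is that the closure is both mechanically damaged and washed with solvent. A composite owes its chemical resistance to a continuous outer layer. When use destroys that continuity, every layer becomes a possible source of contamination.

In the self-sealing septum, seven punctures will fracture the PTFE, and vortexing will carry MTBE to the silicone. The extract will gain intense polysiloxane peaks, which can suppress ionization and occupy fragmentation scans. Minor lipids could therefore be underestimated or overlooked, even though the vial appears perfectly sealed.

The laboratory should choose the single-layer discs, because piercing them exposes only more PTFE. A reduction in polysiloxane intensity of more than a hundredfold is a reasonable expectation, subject to supplier and puncture count. It should also choose the conical side-port needle. This is a separate practical requirement, as blunt tips occasionally core the discs, blocking the syringe or dropping debris into samples.

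To validate the choice, it should process blanks through all seven punctures and every vortex, and examine the series spaced by 74.019 Da. It should inspect for fragments and leaks, weigh pierced vials over the longest wait, and move any extract intended for storage into a freshly sealed vial.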